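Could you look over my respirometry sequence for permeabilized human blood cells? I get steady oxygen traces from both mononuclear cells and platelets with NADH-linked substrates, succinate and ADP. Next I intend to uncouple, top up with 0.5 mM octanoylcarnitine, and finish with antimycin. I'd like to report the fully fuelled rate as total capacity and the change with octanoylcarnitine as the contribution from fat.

I would divide this into two runs. In these cells, that top-up can push uncoupled respiration down. Your total would then be too low and your fat contribution negative, even with normal fat oxidation.

For electron transfer capacity, use pyruvate, malate, glutamate, succinate and ADP, and titrate uncoupler to the peak with no octanoylcarnitine present. Subtract what remains after antimycin.

For fatty acid oxidation, run a coupled chamber alongside it. Take a reading with ADP and 0.1 mM malate, add octanoylcarnitine followed by cytochrome c, and subtract the first reading from the new plateau. Given early like this, octanoylcarnitine remains usable in blood cells.

If you can fill just one chamber and capacity matters most, read it before any octanoylcarnitine. Getting both answers from one chamber requires validating the early addition in a few paired runs.

The inhibition is only lightly documented, so try your late injection against vehicle in each cell type. Work out 1 − (flux after/flux before) from readings beside the injection, removing antimycin-resistant consumption first.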